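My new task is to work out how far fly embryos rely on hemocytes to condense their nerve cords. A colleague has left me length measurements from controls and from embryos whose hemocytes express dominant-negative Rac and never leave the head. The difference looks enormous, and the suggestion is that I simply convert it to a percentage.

I would be counting injury as dependence. Stuck hemocytes continue loading the head with collagen IV, and the embryos end up with gut hernias, misshapen cords and less shortening than hemocyte loss alone produces.

I will eliminate the cells using an appropriate serpent mutant and confirm early and late that none remain, even anteriorly. Taking S as length lost over starting length, I will report 1 − S(mutant)/S(control) at matched ages, handling damaged embryos separately. Support for the bias is modest, so I will compare both manipulations myself.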